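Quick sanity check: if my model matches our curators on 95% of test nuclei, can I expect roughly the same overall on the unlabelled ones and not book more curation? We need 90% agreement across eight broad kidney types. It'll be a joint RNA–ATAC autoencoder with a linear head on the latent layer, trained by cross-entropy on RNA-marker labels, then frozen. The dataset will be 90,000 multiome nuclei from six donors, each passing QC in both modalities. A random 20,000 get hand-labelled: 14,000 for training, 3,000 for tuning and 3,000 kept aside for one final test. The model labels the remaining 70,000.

The 3,000 test nuclei and the 70,000 unlabelled ones will be random draws from the same pool, with the same six donors and the same QC in both modalities. That makes the test a direct estimate of the agreement you care about. At 95%, its standard error is about 0.4 percentage points, giving a 95% interval of roughly 94.2% to 95.8%. Sampling error comes nowhere near the five points separating that result from your requirement.

Sharing donors between training and testing would be a concern if you wanted to claim performance on new people. Here the model will only label more nuclei from those same donors, so any donor or batch features that help on the test set should help equally on the remainder. Optimism from model selection is also covered, because tuning has its own 3,000 nuclei and the frozen model meets the test set once.

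There is some circularity in predicting RNA-marker labels from inputs that include RNA, and the model might largely ignore ATAC. That would limit a claim that chromatin independently confirms the cell types, but your target is agreement with curators, for which using the same evidence is appropriate. Likewise, a rare type could perform worse than abundant proximal tubule cells without moving the total much. You are asking about overall agreement, however, and random sampling already represents rare and ambiguous nuclei in approximately their true proportions. If the latent layer or linear head were inadequate for that target, the test score would show it.

So yes, if the final test gives 95%, expect about 95% on the remaining 70,000, or around 3,500 nuclei on which the curators would have chosen differently. Go ahead as designed, without booking more curation.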